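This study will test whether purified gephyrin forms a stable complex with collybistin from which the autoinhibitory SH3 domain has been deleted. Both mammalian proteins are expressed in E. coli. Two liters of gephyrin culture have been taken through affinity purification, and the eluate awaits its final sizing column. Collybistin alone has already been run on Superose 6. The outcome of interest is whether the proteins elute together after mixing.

Fraction selection will be fixed in advance because it can determine the answer. Despite the SH3 deletion, clean trimers in buffer are expected to elute separately from collybistin. We will therefore retain both the trimers and the roughly 1.2 MDa oligomers as separate stocks.

Each stock will be tested with and without brain lipid (Folch fraction I, solubilized in 1% dodecyl maltoside). Gephyrin, collybistin and lipid, about 17 µM apiece, will stand on ice for 30 minutes before centrifugation. The running buffer will be reducing Tris, pH 7.5, with 150 mM NaCl, supplemented with 0.01% detergent for micelle samples.

The endpoints will be void peak height and each protein's share of band intensity in the void. Single-protein runs with micelles will control for shifts caused by lipid alone.

We predict the highest yield from oligomers with lipid, and intermediate yields with either factor alone. Separate peaks will be reported as no stable complex, since weak binding remains possible. Any size above 5 MDa will be reported as apparent only.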